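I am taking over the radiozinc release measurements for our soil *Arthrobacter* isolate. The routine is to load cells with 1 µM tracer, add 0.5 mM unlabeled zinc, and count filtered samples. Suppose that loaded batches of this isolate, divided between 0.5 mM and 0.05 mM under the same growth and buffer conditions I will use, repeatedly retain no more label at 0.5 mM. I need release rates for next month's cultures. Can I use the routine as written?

These curves arise because labeled zinc leaves the cells while unlabeled zinc competes with the tracer that would otherwise enter. My filters record the balance. The added zinc is also a real exposure, and a bigger one can slow the decline. Zinc-replete *Cupriavidus metallidurans* lacking its resistance plasmids does this in buffer, with initial net efflux some 40% lower at 1 mM than at 0.1 mM.

For a different organism, I would look for that behavior by dividing one loaded batch between the usual chase and a tenth of it, keeping both far above the tracer. Consistently greater retention at the usual dose would be my cue to try the lower one.

That is exactly the comparison supposed here. It uses my isolate and my conditions, the lower dose is still fifty times the tracer, and the usual dose leaves no extra label. I have no reason to change it.

I will load, take a starting sample, chase, and calculate the fraction retained at each time. The routine stays at 0.5 mM, and I will log the initial slopes as net rates at that concentration.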